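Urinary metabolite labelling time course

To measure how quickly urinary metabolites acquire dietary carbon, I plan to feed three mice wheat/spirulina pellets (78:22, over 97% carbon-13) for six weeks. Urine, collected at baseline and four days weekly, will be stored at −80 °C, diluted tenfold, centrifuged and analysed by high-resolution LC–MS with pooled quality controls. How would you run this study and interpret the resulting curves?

Let's first ask whether the label changes the mouse. Heavy water is harmful at high enrichment because deuterium doubles hydrogen's mass and can slow bond cleavage severalfold. Carbon-13 adds only about 8% to carbon's mass and typically slows affected steps by a few percent at most. We would need far larger changes to overwhelm normal metabolic regulation, so isotope-induced illness or materially distorted kinetics is unlikely.

The food itself could matter more, since moving from ordinary chow to wheat and spirulina may shift intake and gut metabolites for several days. That would mainly affect our earliest points, and we can avoid it by feeding matching unlabelled pellets for a week or two before baseline.

Now let's sketch the curves. Metabolites made directly from food or by gut microbes should label within roughly a day or a few days. Those drawing on tissue protein, RNA or the muscle creatine pool should take longer, often showing a fast rise followed by a tail lasting weeks. Four collections a week will resolve the slower changes, while anything already at plateau in the first sample gives us only an upper bound on its half-time.

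We can go ahead as planned, collecting at a consistent time of day, keeping crumbs and faeces out of the urine, freezing promptly, and tracking weight and intake. For each identified metabolite, we integrate all its isotopologues, using the pooled controls to check stability. We then calculate the fraction of carbon that is labelled, which largely cancels differences in urine concentration, and scale it between the natural 1.1% and the measured dietary enrichment. We fit each mouse with one exponential, or two where justified. We should expect healthy mice with many metabolites highly labelled by six weeks, and others still drawing on older body carbon. The half-times describe how quickly dietary carbon replaces the sources of each urinary metabolite, including its precursor pools.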